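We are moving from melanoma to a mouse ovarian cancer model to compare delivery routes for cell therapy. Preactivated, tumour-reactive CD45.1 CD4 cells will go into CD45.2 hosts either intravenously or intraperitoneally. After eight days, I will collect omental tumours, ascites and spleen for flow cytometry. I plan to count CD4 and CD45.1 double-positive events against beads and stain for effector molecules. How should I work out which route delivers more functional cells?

Let CD45.1 alone identify the donors among live singlets. Activated CD4 cells can give rise to a large CD4-negative population in tumour tissue within a week. That evidence comes from a single specificity in melanoma, so you need to measure whether it happens here.

Include tumour-bearing hosts given no cells to establish background at each site, and skip CD4 enrichment at harvest. Calculate bead-based counts from the entire donor gate. Only then divide it by CD4, using unstimulated material because restimulation can depress CD4 staining. Do this separately for every site and route, as spleen cannot supply a correction for omentum.

Compare granzymes and peptide-induced IFN-γ/TNF-α co-production in total donors, with the subsets alongside. Where f is the negative fraction, each overall frequency is (1 − f) × the positive subset's frequency + f × the negative subset's frequency.

Donors lacking CD4 tend to have more granzyme and killing activity but less cytokine co-production. Your double-positive gate could therefore make a route appear to deliver fewer, less cytotoxic and more polyfunctional cells than it does. Confirm that any negative cells are TCRβ-positive, free of other lineage markers and peptide-responsive.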